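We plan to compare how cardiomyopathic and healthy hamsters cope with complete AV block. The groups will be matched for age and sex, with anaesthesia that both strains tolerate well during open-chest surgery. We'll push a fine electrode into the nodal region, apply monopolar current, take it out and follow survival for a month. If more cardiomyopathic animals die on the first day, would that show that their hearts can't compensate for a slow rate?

Anaesthetic sensitivity would be most people's first objection, but your regimen already suits both strains.

My concern is that the procedure can inflict a second injury whose severity depends on the tissue being compared. An electrode heated within muscle tends to become attached to it, and drawing it out loads the wall until either the attachment or the wall gives way.

Diseased myocardium might tear more readily than healthy myocardium. If so, bleeding would exaggerate the survival gap, and you would mistake a fragile wall for poor tolerance of bradycardia. Death counts alone couldn't tell these apart.

In rats, an energized needle can stick and cause fatal hemorrhage as it is withdrawn. Even there the record is mixed, and in hamsters I can only suspect it, so check with continuous early ECGs and a prompt necropsy of every death. A tear should leave blood around the heart. I would also pilot a method without a puncture, since rats develop lasting block when a smooth, blunt 0.8 mm wire rests between the fat pad and aorta and delivers 20 W for 5 seconds in coagulation mode. A 2 mm tip usually kills them by touching the aorta, and your smaller animals may leave less room. Work out tip clearance and power in both strains, and confirm persistent block without bleeding before you compare survival.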